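Why would a scan find transplanted cells where there are hardly any? I have been reading about cells tagged with radioactive zirconium. When they die, the metal escapes and accumulates in the skeleton, where the scanner keeps detecting it. What I take from this is that a durable tag records where material ended up, whether or not the cell still exists.

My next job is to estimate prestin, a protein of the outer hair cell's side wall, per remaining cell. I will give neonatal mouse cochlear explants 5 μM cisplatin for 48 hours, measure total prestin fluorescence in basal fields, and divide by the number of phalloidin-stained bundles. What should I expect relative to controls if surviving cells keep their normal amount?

My first answer would be no change. But bundles are my zirconium: they can persist after the cell is lost, although they stay where they were. Cisplatin decapitates roughly 7% of cells under these conditions, a figure I couldn't have guessed from the scans. Those bundles would enter my denominator with no body to supply prestin. That pushes the ratio down, and I might report a modest loss of expression that never occurred.

I will add myosin VIIa staining and check plane by plane that each bundle has a body. Only those cells will be counted, and I will measure prestin within those same cells, in controls too. I won't apply a flat 7% correction, since the figure is only approximate.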